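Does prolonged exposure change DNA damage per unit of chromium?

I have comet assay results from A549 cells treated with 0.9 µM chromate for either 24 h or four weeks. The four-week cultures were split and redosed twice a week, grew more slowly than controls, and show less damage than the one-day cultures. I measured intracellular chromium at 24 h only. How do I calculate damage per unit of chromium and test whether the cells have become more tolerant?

Best answer: You need a measured four-week burden, because those cells may simply contain less chromium. Under continuous exposure, passaged A549 cells can stabilise near a third of their 24 h concentration, even when redosed and growing slowly. A model with constant uptake and daily doubling predicts twice the 24 h value. Using that as your denominator could make equally sensitive cells look about six times more tolerant.

1. Restart the chronic exposure and measure chromium after one and two weeks to check for a plateau. Harvest at a fixed density, in a fixed medium volume and at a fixed time after dosing.
2. Position your standards around the digest equivalent of 80 µM in the cells, spanning roughly 20–400 µM. As planning figures, chronic cells hold about 60–100 times the medium concentration, and one-day cells about 260 times.
3. Calculate concentration as chromium amount / (cell number × mean cell volume). Subtract untreated values from both arms.
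4. Estimate the equivalent acute dose as 0.9 µM × chronic burden / 24 h burden. If the ratio is a third, this gives 0.3 µM.
5. Treat cells for a day with 0.1, 0.2, 0.3, 0.5 and 0.9 µM at the chronic harvest density, and interpolate. Proportional uptake is unconfirmed at such low doses, and density may explain part of the difference.
6. Repeat the comet assay at four weeks alongside the chosen acute dose, confirming equal chromium in sister cultures.
7. Collect extra cells a day after one feed and immediately before the next, because damage may reflect an earlier peak. Check the used medium for depletion.

The planning figures have a narrow evidence base, so replace them with your own. A lower burden would not itself prove adaptation, as its cause remains unknown. Tolerance becomes a reasonable interpretation if damage is still lower at matched chromium.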